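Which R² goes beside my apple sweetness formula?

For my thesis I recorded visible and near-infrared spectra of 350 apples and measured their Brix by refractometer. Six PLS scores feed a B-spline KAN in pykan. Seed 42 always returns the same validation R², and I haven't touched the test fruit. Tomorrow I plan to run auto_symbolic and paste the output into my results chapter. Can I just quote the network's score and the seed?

Quote the printed formula's own score, and show how reliably you can obtain it. Seed 42 pins down your network, but auto_symbolic's function choices seem sensitive to floating-point noise. Your examiner could rerun it and get something unusable. PLS scores generally convert better than raw channels, but still need checking.

Refresh the pruned model's cache with all calibration apples right before converting. Afterwards, optimise the constants together for roughly 200 steps with sparsity switched off. Do this for around ten seeds, then redo at least three about six times each, including the worst and your thesis seed. Mix same-session and fresh-session runs, confirm that the network holds steady, and save every output.

For each formula, record terms, validation accuracy beside the network's, and fidelity: 1 − mean((formula − network)²)/variance(network), using validation predictions. Below about 0.5 means a failed copy, although that boundary is provisional and passing doesn't ensure good Brix predictions.

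Choose, then test. List coefficients, seed and test R², with within-seed and between-seed medians, ranges and failure counts kept apart. Also consider training with Chebyshev edges, which yields a formula without auto_symbolic.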